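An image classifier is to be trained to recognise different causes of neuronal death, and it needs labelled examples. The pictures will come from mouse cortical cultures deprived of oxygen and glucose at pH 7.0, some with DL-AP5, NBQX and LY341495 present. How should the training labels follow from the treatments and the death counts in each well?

Most people would label death under blockers "glutamate-independent". That requires blockers to stop every glutamate action and add no harm. Yet glutamate directly enlarges ASIC1a channel currents, as does L-AP5 in transfected cells, and even a D-AP5 cocktail worsens ASIC1a-dependent death in these cultures. The remainder therefore includes ASIC1a injury, and estimating it takes a second subtraction: death with blockers minus death with blockers and ASIC1a disabled.

Substitute 50 µM pure D-AP5, repeat both groups with Asic1a knockout or 100 ng/ml PcTX-1, and label the conditions that this control rescues "ASIC1a-dependent".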